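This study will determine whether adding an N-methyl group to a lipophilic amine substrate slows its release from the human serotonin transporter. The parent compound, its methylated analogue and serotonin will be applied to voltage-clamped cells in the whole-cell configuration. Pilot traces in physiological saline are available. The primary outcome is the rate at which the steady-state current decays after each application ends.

The usual choice would be to fit buffer washouts, but amine diffusing back out of the cell can rebind and prolong them. All primary recordings will use external pH 5.5 to reduce loading. Because acidification leaves some leakage, we will fit single exponentials after switching nearly saturating substrate directly into 100 µM cocaine within 100 ms, treating serotonin identically. Any difference abolished by cocaine, potentially all of it, will be attributed to rebinding. Since findings vary between laboratories, we will check the approach against buffer washouts and repeat with tenfold more substrate.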